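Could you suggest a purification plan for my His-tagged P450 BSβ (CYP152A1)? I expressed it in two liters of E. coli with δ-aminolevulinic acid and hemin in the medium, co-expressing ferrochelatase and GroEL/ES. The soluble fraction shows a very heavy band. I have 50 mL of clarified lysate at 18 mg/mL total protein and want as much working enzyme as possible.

Incubate the lysate with hemin before running the column. Despite your supplements, about half of a strongly overexpressed CYP152 can lack heme, and immediate purification collects that empty protein too. Much of it can still bind heme after lysis.

Add 0.02 mg hemin per mg total protein: 0.02 × 18 × 50 = 18 mg. Leave it for 16 hours, preferably cold and dark, then centrifuge, purify on Ni-NTA and desalt. Expect roughly 75% occupancy and 1.5 times the holoenzyme. Evidence across the family is limited, so compare occupancy and activity with an untreated aliquot.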